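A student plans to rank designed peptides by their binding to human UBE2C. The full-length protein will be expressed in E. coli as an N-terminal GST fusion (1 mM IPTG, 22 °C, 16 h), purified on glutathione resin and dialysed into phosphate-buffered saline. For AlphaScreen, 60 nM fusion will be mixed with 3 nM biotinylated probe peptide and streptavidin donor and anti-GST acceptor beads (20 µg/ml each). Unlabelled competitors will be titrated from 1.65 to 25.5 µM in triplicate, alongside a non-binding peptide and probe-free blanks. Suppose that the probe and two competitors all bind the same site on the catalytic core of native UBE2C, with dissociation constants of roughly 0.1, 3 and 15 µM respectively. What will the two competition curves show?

Let's follow UBE2C from the bacterium to the bead. It comes off the resin because its GST is folded, which doesn't guarantee that the enzyme is, so we should ask whether the tag could obstruct or misfold it. However, UBE2C has a compact, independently folding core and a flexible N-terminal extension of roughly 30 residues, which acts as a natural spacer. Expression at 22 °C and dialysis into saline are gentle. We also need only an intact binding site, so impaired ubiquitin transfer would not itself matter. To reverse the ranking, the tag would have to shift the relative affinities more than fivefold at one shared site, which is unlikely.

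Next, the fusion meets the beads. At 60 nM, some may remain uncaptured and hold probe where it gives no light, while any cleaved GST occupies antibody without binding probe. Both mainly reduce the maximum signal, because competitors act on captured and free protein alike. Multiple contacts between beads can shift the midpoints, but should affect both competitors similarly.

Now we follow the probe. With 60 nM protein and a 100 nM dissociation constant, about 37% of it is bound. Halving that requires competitor at roughly 1.6 times its own dissociation constant. The competitors are in large excess over protein, so binding barely depletes them.

We should therefore see two descending curves in the correct order, with midpoints near 5 and 24 µM if signal tracks bound probe. Across 1.65 to 25.5 µM, the stronger competitor should take the blank-subtracted signal from roughly 75% to 15% of its uncompeted value, and the weaker from roughly 95% to 50%. The non-binder should stay flat. The ranking will be clear, although the weaker curve is only half complete and its IC50 will be approximate.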